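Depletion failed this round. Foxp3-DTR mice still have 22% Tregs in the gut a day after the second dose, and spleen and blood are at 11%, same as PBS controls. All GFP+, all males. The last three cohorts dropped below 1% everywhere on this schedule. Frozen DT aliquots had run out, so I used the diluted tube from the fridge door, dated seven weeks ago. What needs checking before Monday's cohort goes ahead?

The old DT is almost certainly the problem. Dilute toxin loses activity in the fridge and sticks to plastic, and normal Treg frequencies in blood and spleen mean the mice saw essentially no active dose. GFP-positive males rule out the mosaicism you would get in heterozygous females. Retire that tube and order fresh toxin today.

Make sure you get active toxin rather than the inactive CRM197 mutant, ideally the same product and lot as before. Reconstitute according to the datasheet, freeze concentrated single-use aliquots at -80°C in low-binding tubes, and dilute on the day. Check your arithmetic against a successful cohort too, because the other plausible cause is underdosing, especially if the fridge tube was treated as stock and diluted again. Keep your proven dose and schedule. Around 25 to 50 µg/kg intraperitoneally is usual, or 0.5 to 1 µg for a 20 g mouse, but potency varies between lots.

If time allows, give two or three spare Foxp3-DTR mice the usual two doses and bleed them a day later beside a PBS control. Go ahead if Tregs fall below 1% of CD4 cells, checking Foxp3 staining as well as GFP. With a new lot, include a DT-treated wild type and follow weights for toxicity. Should fresh toxin also fail, check the injections and genotype specifically for the DTR insert, since a plain Foxp3-GFP reporter looks just as green.

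If you can't test before Monday, borrow a recently validated frozen aliquot, or postpone a few days. With borrowed toxin, bleed the cohort after the second dose, before committing to any challenge or transfer.

Record this round as a failed depletion, and don't reuse any remaining mice as untreated controls. When you freeze the new batch, put one cohort's worth in a separate box, so that opening it is your cue to reorder.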